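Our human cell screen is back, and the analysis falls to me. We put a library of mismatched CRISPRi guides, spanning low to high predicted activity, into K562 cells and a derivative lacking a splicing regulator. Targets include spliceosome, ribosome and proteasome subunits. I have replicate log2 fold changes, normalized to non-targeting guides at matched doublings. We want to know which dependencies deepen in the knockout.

Some of these subunits probably tolerate hardly any repression. Both lines would crash with most guides, so area between curves could overlook a deeper dependency visible only with feeble ones. Alongside area, I'll calculate f_knockout(0) − f_parent(0) for every gene, fitting fitness against predicted activity without pinning the intercept. I'll report everything for which either score's bootstrap 95% interval is entirely negative, however small the area. One mispredicted guide can shift an intercept, so I want agreement among several weak guides with usable counts.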